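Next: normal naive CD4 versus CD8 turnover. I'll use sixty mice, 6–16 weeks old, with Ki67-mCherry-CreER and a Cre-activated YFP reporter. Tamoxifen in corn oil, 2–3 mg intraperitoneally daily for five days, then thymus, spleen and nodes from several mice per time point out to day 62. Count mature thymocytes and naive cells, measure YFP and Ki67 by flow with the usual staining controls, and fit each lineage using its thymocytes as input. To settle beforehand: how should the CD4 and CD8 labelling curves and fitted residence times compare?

Expect similarly shaped curves, with naive CD4 cells gaining and losing label somewhat faster. Residence times should be roughly one to two months, with CD8 longer by perhaps up to twofold.

Naive cells rarely divide in adult mice, so most YFP comes from precursors labelled in the thymus. Mature thymocytes should peak first, with CD8 slightly behind CD4. Peripheral YFP should rise for roughly two to three weeks, then decline slowly as unlabelled emigrants replace labelled cells. Ki67 among YFP-positive cells should fall early in both lineages.

Tamoxifen at this dose can temporarily shrink the thymus. Could that distort the comparison? It would need to alter one lineage's supply without the model registering it. Both lineages come from the same precursors in the same mice, and each fit uses its own measured thymocyte counts and labelling, so a dip is largely accounted for and is unlikely to reverse the order.

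The working expectation is mostly thymic replacement in both pools, with a flatter, longer tail for CD8.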